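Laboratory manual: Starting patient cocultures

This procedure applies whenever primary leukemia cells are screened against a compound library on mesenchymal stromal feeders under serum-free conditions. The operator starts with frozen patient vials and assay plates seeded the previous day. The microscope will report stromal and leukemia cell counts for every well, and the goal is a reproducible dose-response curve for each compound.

1. Always suspend the leukemia cells in screening medium conditioned for three days on separate stromal dishes, freshly centrifuged and undiluted. With fresh medium, they can detach the feeders and corrupt image counts.
2. Leave each well's medium in place and gently add half that volume of suspension. This gives one third conditioned medium, which reduces detachment without evidently shifting drug responses.
3. Examine cocultures for holes and clumps, and repeat badly detached screens, because failures still occur.
4. Compare both media on several samples when setting up, because supporting evidence is sparse.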